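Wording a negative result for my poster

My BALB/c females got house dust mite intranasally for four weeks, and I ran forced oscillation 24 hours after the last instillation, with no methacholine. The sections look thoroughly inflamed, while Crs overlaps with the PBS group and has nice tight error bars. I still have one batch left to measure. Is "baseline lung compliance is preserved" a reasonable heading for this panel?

**Best answer**

No. Write "oscillometry detected no difference." However tight your error bars, Crs drops only around 3% in this model, and partial-loop compliance around 6%, while full-range compliance from degassed lungs drops around 35%.

End your remaining sessions with that terminal measurement. With the mouse deeply anesthetized, ventilate on pure oxygen, then block the airway, for about five minutes each. Raise pressure slowly to 40 cmH₂O and lower it to −10 cmH₂O. Compute ΔV/ΔP between 3 and 7 cmH₂O on the way down, and base your heading on that comparison.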